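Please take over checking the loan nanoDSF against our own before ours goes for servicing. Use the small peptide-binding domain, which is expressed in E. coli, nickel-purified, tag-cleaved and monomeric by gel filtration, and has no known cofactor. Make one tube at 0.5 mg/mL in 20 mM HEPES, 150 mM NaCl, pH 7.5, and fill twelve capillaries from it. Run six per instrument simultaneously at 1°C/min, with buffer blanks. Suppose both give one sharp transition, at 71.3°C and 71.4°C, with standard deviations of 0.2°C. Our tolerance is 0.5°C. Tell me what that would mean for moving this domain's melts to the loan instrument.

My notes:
I need to know whether 71.3°C against 71.4°C would establish agreement within 0.5°C, given the scatter. With six capillaries per instrument and standard deviations of 0.2°C, the standard error of the difference is about 0.12°C. The 95% interval on the 0.1°C gap therefore runs from roughly minus 0.16°C to plus 0.36°C, entirely inside our tolerance. These are technical replicates from one tube, which suits the question, since separate preparations would add variation unrelated to the instruments.

Could both machines be following something other than unfolding? A small domain may have few aromatic residues and give a weak signal, but that should produce noisy, poorly reproducible curves. One sharp transition with this precision argues otherwise, and the blanks cover buffer fluorescence. The protein is purified, cleaved and monomeric, with no known cofactor to contribute a signal. A peptide carried over from E. coli could conceivably stabilize it, but that would affect all twelve capillaries equally and leave the comparison intact.

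HEPES becomes more acidic on heating, so the pH at the transition will be below 7.5. Any aggregation could also make the apparent melting temperature depend on concentration and scan rate. Both matter for interpreting 71°C as a thermodynamic quantity, but buffer, concentration and ramp are identical here. Running simultaneously also removes sample age as a difference.

The remaining question is whether agreement at one temperature covers enough ground. It wouldn't certify the loan instrument for another protein melting at 40°C, because calibration errors can vary along the ramp. However, I've been asked about this domain, and the test sits exactly where it melts. Differences in absolute fluorescence between detectors wouldn't trouble me either, since we use the position of the transition.

If those numbers come back, I'll report with high confidence that the instruments agree within our tolerance for this domain under these conditions. Its melts can move to the loan instrument on the same protocol, and ours can go for servicing.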